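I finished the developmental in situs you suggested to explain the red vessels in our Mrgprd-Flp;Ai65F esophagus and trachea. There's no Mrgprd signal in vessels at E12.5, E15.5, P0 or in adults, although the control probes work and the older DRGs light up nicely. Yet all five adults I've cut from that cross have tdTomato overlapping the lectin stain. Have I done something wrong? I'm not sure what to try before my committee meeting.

I doubt you've done anything wrong. My best bet is reporter background, and I should have raised that before suggesting the in situs. Ai65F has its own promoter and can make tdTomato in esophageal and tracheal vessels without any Flp, which would explain five red animals with no vascular transcript.

This may not hold in every colony, so cut both organs from two or three Flp-negative Ai65F mice, matching reporter copy number, staining and exposure. Clean lung or skin won't clear these organs. Include unstained sections and a wild type. Red that disappears without the lectin is bleed-through, which sequential scanning or a far-red conjugate should fix. Red in the wild type suggests autofluorescence. Blood cells and elastic laminae also glow in the green channel, and thorough perfusion removes the blood. If the reporter alone gives red vessels, exclude them from your map.

The red structures could also be nerves. IB4 binds Mrgprd-expressing fibers as well as mouse endothelium, and with any lectin, axons running along vessels can appear to overlap them in a projection. Stain spare sections for CD31 and PGP9.5 or βIII-tubulin, leaving out the lectin. Take high-magnification confocal stacks and inspect single planes and orthogonal views. Nerves will be thin or bundled fibers that carry the neuronal marker and have no lumen. Labeled endothelium will be flat, CD31-positive cells around a lumen, with red nuclei that you can look for in your existing images today.

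Only if matched controls have clean vessels and the label really is vascular would I pursue ectopic Flp activity or brief expression between your time points. In that case, compare an independent Mrgprd driver, or label the adult ganglia with a Flp-dependent AAV to bypass developmental history. I wouldn't do more in situs now, since they can't distinguish lineage history from leak.

For the committee, show the in situs with their DRG controls beside the reporter-only sections and the costain, which should take only a few days. Until the controls are in, call the vessels probable background. If confirmed, say, "Vessels were also labeled without Flp, so we don't attribute this signal to Mrgprd." Any Flp-dependent axons still count as Mrgprd-lineage innervation, and checking the vagal ganglia and DRGs for their source is a good next aim.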